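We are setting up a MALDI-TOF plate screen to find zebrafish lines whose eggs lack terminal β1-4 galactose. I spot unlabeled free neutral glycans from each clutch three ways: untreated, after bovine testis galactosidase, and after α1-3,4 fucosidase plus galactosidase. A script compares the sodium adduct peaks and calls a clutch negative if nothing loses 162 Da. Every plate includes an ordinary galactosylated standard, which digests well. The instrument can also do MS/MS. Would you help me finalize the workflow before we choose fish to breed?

The script's negative call is the thing to change. Egg glycans in this species can bear a second galactose, joined β1-4 to the galactose of Lewis x. Bovine testis galactosidase fails to remove it, and while it remains, the fucosidase is blocked as well. A fully capped glycan therefore keeps its mass in all three spots, even on a plate whose standard works. You could end up breeding fish that have plenty of terminal galactose.

I would run the screen in this order.

First, assign compositions from the untreated spot. For unlabeled reducing glycans, [M+Na]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 41.000.

Second, have the script flag hexoses in excess of three core mannoses plus one galactose per antenna. Free egg glycans often have a single core GlcNAc, so Hex5HexNAc3dHex2, near m/z 1752.6, fits two Lewis x antennae. Ions near 1914.7 and 2076.7 suggest one and two caps, though additional mannose or different branching could also explain them.

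Third, add inactive-enzyme spots and a known Galβ1-4Gal glycan to the plates. Find a β1-4-specific galactosidase that cleaves this glycan under your conditions. The pneumococcal enzyme may do so, but its behavior is unestablished until you try it. You also need that specificity because bovine enzyme sensitivity could mean β1-3.

Fourth, apply fucosidase and galactosidase separately, in that order. Successive losses of 146 and 162 Da point to uncapped, fucosylated antennae.

Fifth, take MS/MS spectra of unchanged and partly digested ions. A Hex2HexNAc1dHex1 antenna fragment favors a cap but cannot give its linkage.

Sixth, confirm with the validated galactosidase, then fucosidase, then galactosidase, measuring after each. Lacking such an enzyme, purify the glycan for comparison with authentic standards or for methylation analysis and NMR.

Finally, allow three outputs. "Present" requires linkage-specific or structural evidence. "Absent" requires exclusion for every glycan peak by composition, structure, or digests validated on capped and fucosylated antennae. All other clutches are "resistant, unresolved."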